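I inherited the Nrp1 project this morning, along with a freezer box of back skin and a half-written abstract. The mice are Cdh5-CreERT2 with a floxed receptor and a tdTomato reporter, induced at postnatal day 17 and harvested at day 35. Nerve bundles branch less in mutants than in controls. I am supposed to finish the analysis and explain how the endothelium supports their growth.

I should start a Krt19-CreERT cross now and change the abstract to say "Cdh5-expressing cells." Our driver recombines perineurium as well as endothelium, since both express VE-cadherin, so the defect could originate in the nerve sheath. More littermate counts will never resolve that.

While the mice breed, I will cut thick sections, stain for CD31 and neurofilament, and search individual planes for red, CD31-negative rings around large bundles. From fresh skin I will sort red cells and check whether those with Krt19, Slc2a1, Itgb4 and Perp, but no Pecam1, express Nrp1 and lose it. If no non-endothelial population does, I can relax.

The new cross spares skin vessels but labels few sheath cells, so my measure will be branch points per red nerve structure, with reporter-bearing controls. I must match hair stages and check the follicles, which it also hits. Reduced branching would favor a perineurial contribution. No change would settle little, and I would still need a perineurium-sparing driver to credit endothelium. The Alk1 precedent is too slim to predict what Nrp1 will do.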